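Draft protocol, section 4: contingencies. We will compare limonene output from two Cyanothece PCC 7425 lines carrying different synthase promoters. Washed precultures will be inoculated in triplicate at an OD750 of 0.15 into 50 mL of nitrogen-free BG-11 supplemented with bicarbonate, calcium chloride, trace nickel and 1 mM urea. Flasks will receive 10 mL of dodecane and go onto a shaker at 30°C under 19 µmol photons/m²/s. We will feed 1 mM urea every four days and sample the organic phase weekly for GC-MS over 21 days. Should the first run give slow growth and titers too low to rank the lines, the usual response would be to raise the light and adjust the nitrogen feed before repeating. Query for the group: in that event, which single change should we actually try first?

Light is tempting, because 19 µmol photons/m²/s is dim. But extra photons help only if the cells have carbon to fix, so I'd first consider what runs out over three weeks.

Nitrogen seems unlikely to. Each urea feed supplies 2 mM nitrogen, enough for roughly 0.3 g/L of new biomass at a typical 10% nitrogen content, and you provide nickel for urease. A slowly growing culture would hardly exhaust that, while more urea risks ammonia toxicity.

Carbon could run short once the flasks are dense, but a thin, slow culture supplied with bicarbonate draws on it slowly. If nothing is clearly exhausted early on, could something be holding the cells back? Ammonia is one candidate, though the urea doses are small and spaced out. The solvent is another, though cyanobacteria are routinely grown under it. From the protocol alone I couldn't convict either, or rule out dim light.

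Here I have to rely on what the sparse experimental data on PCC 7425 suggest. Its tolerance of dodecane depends on the nitrogen source. On nitrate the overlay is nearly harmless, whereas on urea, at a starting density like yours, it inhibits growth and costs more limonene than early trapping saves. Cultures given a head start suffer less. The mechanism isn't known, and I wouldn't extend this to other strains.

For section 4, I'd make the first change growing both lines for 72 hours before adding the 10 mL of dodecane, with light and feeding unchanged. Include a few flasks with immediate overlay and a few with none, and follow their OD750. If the solvent is responsible, those overlaid at inoculation should fall behind, and if all grow equally slowly, you will know to look elsewhere.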